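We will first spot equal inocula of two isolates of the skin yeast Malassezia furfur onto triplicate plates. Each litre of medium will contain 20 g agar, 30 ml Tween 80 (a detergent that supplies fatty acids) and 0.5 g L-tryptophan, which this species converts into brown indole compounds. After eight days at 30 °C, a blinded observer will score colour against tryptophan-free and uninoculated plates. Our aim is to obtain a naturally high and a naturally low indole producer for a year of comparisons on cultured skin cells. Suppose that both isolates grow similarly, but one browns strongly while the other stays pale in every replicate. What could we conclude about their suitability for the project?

Unequal biomass could make one isolate look darker, but equal inocula and similar growth make that a poor explanation for a strong, consistent contrast. Spontaneous browning of the medium would appear on the uninoculated plates, and pigment unrelated to tryptophan should appear on the tryptophan-free ones, although growth there may be limited. With blinded scoring, the difference in tryptophan-dependent colour would be credible.

Colour is nevertheless an incomplete measure of indoles. Browning requires large conjugated molecules, formed when early products such as indolepyruvate oxidise and condense. Simpler compounds, including indole-3-acetic acid and indole-3-carbaldehyde, are nearly colourless, and some activate the aryl hydrocarbon receptor in skin cells. A pale isolate could thus release plenty of active indoles while forming little pigment.

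The recipe raises a further difficulty, because tryptophan is its only added nitrogen source. To grow, the yeast must strip nitrogen from tryptophan, leaving the indole-bearing skeletons that become pigment. Similar growth therefore hints that both isolates are processing similar amounts, and may differ mainly in what happens to the remainder. Skin cell media, by contrast, supply abundant glutamine and other amino acids, with tryptophan typically at about 16 mg per litre or less, some thirtyfold below these plates. Alternative nitrogen sources remove the need to use tryptophan and can suppress pigment formation. The dark isolate might then make very little, and the ranking could shrink, vanish or reverse. Replicate plates would not expose this, since they all impose the same nutritional pressure.

The isolates could be called strong and weak pigment formers on this agar, but their suitability as high and low indole producers would remain unproven. That distinction is secure, and the risk of a misleading pair is substantial, though hard to quantify. Before committing the year, grow both under the conditions intended for the skin cell work and measure the released indoles by liquid chromatography with mass spectrometry, normalised to biomass. Adopt the pair only if a clear difference persists there.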